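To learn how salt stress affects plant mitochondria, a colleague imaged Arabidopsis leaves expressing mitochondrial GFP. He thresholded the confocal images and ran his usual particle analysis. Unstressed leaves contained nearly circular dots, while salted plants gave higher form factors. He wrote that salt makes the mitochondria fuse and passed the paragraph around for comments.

These scores come from outlines drawn around blurred patches of light. Structures closer than about 200–250 nm can share an outline, so a dividing mitochondrion may resemble a short rod. The software then calculates perimeter²/(4π × area). Because his starting dots lie near the minimum of 1, either budding or lengthening would increase the result.

He should inspect the high scorers for necks and clusters, but above all he needs separate evidence of size. He can fix matching leaves from several plants after the same salt exposure and examine them by transmission electron microscopy. Measuring the longest span of roughly 100–150 profiles per treatment is a reasonable start. Since sections pass through organelles at arbitrary angles, he should compare whole distributions alongside plant means.

A shift toward smaller profiles would support fragmentation, whereas longer profiles and continuous tubules would support elongation. The geometry holds in plants, although the limited biological evidence for a reversed reading comes from macrophages. Until he has sizes, his paragraph should say only that the mitochondria became less round.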